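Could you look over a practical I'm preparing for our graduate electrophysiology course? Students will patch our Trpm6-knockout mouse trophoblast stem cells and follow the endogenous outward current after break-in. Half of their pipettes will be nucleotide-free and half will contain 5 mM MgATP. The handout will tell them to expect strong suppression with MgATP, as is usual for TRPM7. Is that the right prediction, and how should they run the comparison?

Yes, keep that prediction. The expectation needs adjusting when TRPM6 is present: in wild-type trophoblast stem cells it partly protects the current, raising the MgATP IC50 to about 3.2 mM, and heteromers overexpressed in HEK 293 cells are insensitive altogether. Your line is a Trpm6 knockout, so there is no TRPM6 to give protection of either kind. The ordinary behaviour of TRPM7 applies, with an IC50 of around 1.5 mM in these cells.

Make both pipette solutions from one base, calculate the MgATP concentration in WebMaxC, and check the pH after adding the nucleotide. Have the students alternate solutions from cell to cell. They should apply the same voltage ramps throughout, read the outward current at +80 mV after 400 seconds, and divide by cell capacitance. Pool the class's recordings and express the MgATP mean as a fraction of the nucleotide-free mean.

In an EDTA-buffered solution, something like a tenth of the current should remain, which is easy to see in a classroom. Print the handout as it stands.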